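A diabetes researcher would naturally assume that streptozotocin kills only insulin-producing cells, since it enters through their glucose transporter. Yet in cultured mouse islets, a modest increase in dose kills nearly everything, for unknown reasons. An argument for selectivity cannot establish what a tissue tolerates, and general injury can pass for a specific action.

**Exercise.**

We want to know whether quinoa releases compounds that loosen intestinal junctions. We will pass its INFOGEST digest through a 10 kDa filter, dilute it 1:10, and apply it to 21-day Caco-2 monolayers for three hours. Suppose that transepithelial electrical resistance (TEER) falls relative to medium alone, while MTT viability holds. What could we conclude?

**Solution.** Here too, safety rests on an argument, so any harm it overlooks will be credited to the intended cause. Enzyme size replaces the transporter as reassurance, and the monolayer replaces the islet. Quinoa could be blamed for what the digestive fluids did. Unlike the islet cells, these may stay alive while failing.

We could conclude nothing specific about quinoa. A 10 kDa filtrate can sharply lower TEER at 1:10 despite normal MTT, although laboratories report mixed results. Repeat with a 3 kDa membrane, which generally preserves the barrier at 1:10; tolerance of 1:5 depends on the food. Process a water digest identically, and check that it retains at least 80% of control TEER and viability. Attribute a fall to quinoa only if that blank passes.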